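Seeing few rings, a hasty observer would add more actin. These protein filaments, propelled along curved paths by motors on a surface, do form rings by colliding. Yet heavy loading gives fewer rings, later, probably because crowding holds the filaments in straight streams.

A poor harvest of nuclei from frozen shrimp digestive gland similarly invites more detergent. But thawing in buffer has already freed them, and detergent probably destroys what it was meant to release. The mechanisms differ, but in both cases an excess looks like a shortage.

Exercise.

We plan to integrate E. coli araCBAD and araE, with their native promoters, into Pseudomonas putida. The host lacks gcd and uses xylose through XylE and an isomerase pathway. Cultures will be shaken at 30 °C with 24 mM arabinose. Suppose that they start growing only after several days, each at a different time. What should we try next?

Solution. The design adds uptake capacity to a cell that may have enough. Once a step is adequately driven, further effort can bring mostly damage. The AraE transporter corresponds to the extra actin or detergent, and existing uptake to the thaw. Reading the lag as starvation and strengthening expression could therefore make matters worse.

In similarly equipped P. taiwanensis, even one natively regulated copy of araE can impair growth, probably through overexpression, while araCBAD alone works well. Findings vary between laboratories, and for P. putida this is only a suspicion.

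Retest colonies from independent late cultures and sequence the cassettes of prompt growers. Repeated stops or frameshifts in araE argue for removing it. Build araCBAD alone in the unevolved parent, and accept the explanation if both lag and rate match those isolates. Try graded, weak transporter expression only if that minimal cassette fails.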